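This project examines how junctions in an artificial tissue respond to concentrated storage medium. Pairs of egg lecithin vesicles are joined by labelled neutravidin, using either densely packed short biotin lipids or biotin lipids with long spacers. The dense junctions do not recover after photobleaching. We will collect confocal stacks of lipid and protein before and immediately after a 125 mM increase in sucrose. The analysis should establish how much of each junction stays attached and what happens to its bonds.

Expected appearance. We predict linker-free holes on a fairly even background in both formulations. Absent bleach recovery does not justify treating bonds as fixed, because stretching by water blisters drives them sideways far more strongly than diffusion does.

Primary outcome. Darkness alone will not be scored as rupture. We will match each hole to a blister in the lipid channel, exclude it from the adhered area and integrate background-subtracted protein intensity over the remainder. A constant total will support displacement, and a decline beyond that of unshocked imaging controls will suggest breakage. Prior evidence for conservation is modest, so each junction will be checked individually. With conserved bonds, brightness should scale as initial area divided by remaining adhered area, and may barely rise if the junction expands.

Secondary outcome. Hole size and spacing should scale as √(αz/K), where α is Darcy water mobility, z is gap height and K is membrane water permeability. Dense, short bonds should give smaller, more peripheral holes. We will treat this theoretical scaling as a qualitative guide.

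Time window. Only early frames will be used, before blisters merge, bud or heal.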